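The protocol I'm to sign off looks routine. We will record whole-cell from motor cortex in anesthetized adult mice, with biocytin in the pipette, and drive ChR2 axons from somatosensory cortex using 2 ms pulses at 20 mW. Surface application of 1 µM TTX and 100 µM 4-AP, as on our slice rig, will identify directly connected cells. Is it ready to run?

The words "as on our slice rig" are carrying the whole justification. Success in one preparation doesn't show that a dose is sufficient in another, or that every ingredient is still needed, because both were worked out under the old conditions.

Here the TTX must work down from the surface. At 1 µM it might leave deep neurons spiking, and we would report their targets as directly connected. The 4-AP is meant to recover release lost in TTX, yet in vivo, at this power, direct EPSPs persist without it while indirect ones vanish. I couldn't have deduced that, and the reason for the difference isn't known, but it makes the convulsant unnecessary.

So I'll send it back with changes. Remove the 4-AP and use 1 mM TTX, which works, although the minimum dose is undetermined. Measure baseline latencies first, and require loss of spikes on current injection before repeating the light. After about 15 cells, pick the latency that best distinguishes persisting from vanishing EPSPs, expected near 5 ms. If overlap is slight, later cells need only that cutoff and the same illumination.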